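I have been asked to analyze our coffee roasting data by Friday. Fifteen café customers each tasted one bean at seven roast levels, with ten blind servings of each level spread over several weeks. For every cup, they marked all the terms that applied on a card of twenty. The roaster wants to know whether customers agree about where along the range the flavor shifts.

My first thought is to correlate their term frequencies, but nobody taught these customers what the terms mean. One could move from "sour" to "burnt" at the very roast where another moves from "fruity" to "smoky." I would score that as disagreement. Removing each term's average would leave those shifts under different terms, so it would not rescue the comparison.

I need to measure how far apart the roasts are in each customer's own language. I will make a roast-by-term table of proportions per customer and compute d(a,b) = √Σ(pₐ − pᵦ)², summing over terms. Seven roasts give 21 unique distances. The diagonal zeros stay out because they would inflate agreement. Then I will calculate Pearson's r between every two customers' distances and average the results, reporting the term-level correlation beside it as a measure of shared vocabulary.

A simple split between light and dark could carry the whole result, so I will plot the distances and repeat the calculation within any clusters. Even strong agreement will only tell me that customers find the same roasts relatively similar.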